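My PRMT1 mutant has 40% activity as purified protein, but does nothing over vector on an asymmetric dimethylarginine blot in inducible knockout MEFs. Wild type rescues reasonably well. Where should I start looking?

Start with how much mutant protein the MEFs contain. My best bet is lower abundance on top of the catalytic defect, since 40% activity at a quarter of the wild-type level leaves only about 10%, which could easily look like vector.

Blot soluble and pellet fractions for PRMT1, comparing mutant, wild type, vector and undeleted cells at your usual harvest time. Then work through these causes in order:

- The mutant may be unstable or poorly expressed. Low soluble protein with normal transgene mRNA points to folding or turnover, while low mRNA points to delivery or silencing. Adjust the viral dose or sort to match protein levels, and resequence the construct.
- The blot may miss partial rescue, especially as wild type is only rescuing reasonably well. Mix wild-type rescue lysate into vector lysate at 10, 20, 40 and 100%, keeping total protein constant. If 40% looks like vector, try a later harvest, around six to eight days after inducing deletion if viability allows, because existing methylation clears slowly.
- The purified assay may flatter the mutant. Saturating SAM and peptide can hide a binding defect, and the blot mostly reports RG-rich RNA-binding proteins. Retest initial rates at 37°C with low micromolar SAM and a protein substrate such as GST-GAR. A 30 minute preincubation at 37°C also checks for heat sensitivity.
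- Vector may be too high a zero. If other type I PRMTs compensate more when PRMT1 protein is absent, that could mask partial rescue. This is uncertain for PRMT1, so check with a catalytically dead rescue at matched expression. If it falls below vector, use it as zero, provided your mutant expresses and assembles normally.
- The mutation may disturb oligomerization, partner binding or localization, particularly if it lies near the dimerization arm. If the other checks pass, try size exclusion and immunofluorescence.

I'd run the PRMT1 blot and lysate mixtures together, and probe a duplicate for monomethylarginine. That signal rises after PRMT1 loss, so a drop relative to vector can reveal partial rescue.

If expression matches and the blot can resolve 40%, add each purified enzyme plus SAM to heat-inactivated knockout lysate and blot again. Failure there suggests a defect on natural substrates, while success points to something specific to intact cells. For borderline results, fall back on LC-MS of asymmetric dimethylarginine in protein hydrolysates.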